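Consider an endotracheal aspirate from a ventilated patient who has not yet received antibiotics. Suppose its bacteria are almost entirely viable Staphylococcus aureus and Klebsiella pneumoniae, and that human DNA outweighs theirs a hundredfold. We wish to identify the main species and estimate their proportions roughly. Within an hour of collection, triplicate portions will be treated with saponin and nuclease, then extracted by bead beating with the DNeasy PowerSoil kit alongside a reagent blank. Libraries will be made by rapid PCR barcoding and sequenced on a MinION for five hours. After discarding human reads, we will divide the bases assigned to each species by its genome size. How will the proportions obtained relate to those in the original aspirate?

My first question is whether both species survive host depletion. Saponin disrupts membranes mainly through cholesterol, which human cells have and these bacteria lack. S. aureus also has a thick wall, and K. pneumoniae has an outer membrane and capsule. The nuclease can only reach DNA outside intact cells. To distort a rough estimate, treatment would have to destroy perhaps half or more of one species while sparing the other. That is a concern for autolytic pneumococci or antibiotic-damaged cells, but it is unlikely for these two, viable, untreated and processed within an hour.

Next I wonder about unequal recovery. S. aureus is harder to break open, although bead beating deals with that reasonably well. The genomes also differ in GC content, about 33% against 57%, so tagging and PCR may favour one. I'd allow roughly twofold in their ratio for these effects together, and triplicates won't reveal that because they share the bias. It could reorder a near tie, but it shouldn't hide a major species or reverse a strong dominance.

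Will I have enough bacterial sequence? Starting at a hundred to one, removing 99% of the human DNA leaves about half the material bacterial. Even much poorer depletion should give thousands of bacterial reads in five hours. Dividing bases by genome size, about 2.8 Mb for S. aureus and 5.5 Mb for K. pneumoniae, then corrects for Klebsiella contributing twice the DNA per genome.

I therefore expect both species to be identified as dominant, in proportions that roughly match those in the original aspirate. A true 50:50 mixture might read anywhere from about 35:65 to 65:35, perhaps with S. aureus slightly low. The figures represent genome copies, which approximate cell numbers well enough for this purpose, so I'd proceed as planned.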